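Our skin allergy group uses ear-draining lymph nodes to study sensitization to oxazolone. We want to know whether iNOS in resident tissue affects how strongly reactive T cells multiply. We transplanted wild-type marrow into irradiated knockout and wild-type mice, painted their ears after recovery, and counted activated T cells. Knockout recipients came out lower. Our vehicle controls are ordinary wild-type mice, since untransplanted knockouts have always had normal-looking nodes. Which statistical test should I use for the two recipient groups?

Your vehicle controls were never transplanted, so you cannot tell whether either kind of recipient enlarged its nodes. That matters because iNOS deficiency combined with irradiation can prevent inflamed nodes from trapping lymphocytes, even when untransplanted knockouts behave normally. Fewer reactive precursors would be collected, which could mask or reverse an increase in division. The evidence is slight and comes from infection, so treat it as something to check in skin sensitization.

Run vehicle and oxazolone arms together for both recipient types and both unirradiated genotypes. Collect the same auricular nodes, and count total cells and nonactivated bystander lymphocytes. For each of the four groups, calculate geometric mean with oxazolone divided by geometric mean with vehicle. Your first test is the group-by-treatment interaction on log counts, with confidence intervals.

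If enlargement is similar, compare activated cell numbers and see whether the unirradiated mice agree. If knockout recipients barely enlarge while controls do, report that the tissue contribution could not be resolved. Using percent activated will not repair this, but conditional deletion in stroma would avoid irradiation.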